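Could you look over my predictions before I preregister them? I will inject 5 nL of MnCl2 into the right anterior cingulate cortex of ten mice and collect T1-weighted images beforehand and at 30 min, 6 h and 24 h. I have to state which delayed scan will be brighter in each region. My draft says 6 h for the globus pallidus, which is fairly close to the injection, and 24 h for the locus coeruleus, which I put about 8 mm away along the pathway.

That draft probably has both directions backward. At roughly 5 mm/h, manganese covers 8 mm in under two hours, so both scans follow arrival. What matters afterward is supply minus clearance, and your injection site will be nearly empty by 24 h.

Register a decline for the locus coeruleus, a direct target losing its supply. Register a rise for the pallidus, which the heavily loaded striatum may keep feeding. The evidence is limited, so confirm that the source fades and compare both scans using 100 × (S(t)/S(30 min) − 1), where S is mean regional intensity.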